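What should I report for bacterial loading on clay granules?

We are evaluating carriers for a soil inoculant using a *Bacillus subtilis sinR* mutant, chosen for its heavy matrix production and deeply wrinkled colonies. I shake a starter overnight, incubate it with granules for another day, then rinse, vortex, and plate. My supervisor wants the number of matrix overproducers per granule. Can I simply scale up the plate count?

Only do that after confirming that the colonies still wrinkle. Overproducing matrix is costly, and *sinR* mutants can acquire suppressors that reduce it. These may expand in your starter and lodge in their neighbors' matrix, so recovery from a granule does not establish a cell's phenotype.

Begin three starters from different wrinkled colonies and skip any subculturing. Disperse each, then plate it at inoculation and again from the granules. Use agar on which the mutant is clearly distinguishable, with mutant and parent controls of matching age. At both stages, record the fraction of colonies that have lost the heavy wrinkling. Comparing those fractions shows when the change occurred.

Your loading is wrinkled colonies × dilution factor × recovery volume / plated volume, divided by the number of granules. Put total CFU and the smoother fraction beside it. Check for surviving clumps, which undercount producers, and restreak smoother colonies to test inheritance.

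A wrinkly *Pseudomonas* can become around a third smooth on this schedule, but that thinly supported figure may not transfer to *Bacillus*.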